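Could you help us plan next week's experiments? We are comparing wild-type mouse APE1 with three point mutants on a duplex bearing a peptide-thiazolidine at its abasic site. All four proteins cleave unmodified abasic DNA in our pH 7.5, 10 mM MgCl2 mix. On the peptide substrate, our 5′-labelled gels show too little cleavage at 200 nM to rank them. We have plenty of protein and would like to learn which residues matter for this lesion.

Nearly blank gels like these can arise because high magnesium suppresses adduct incision, which even micromolar human APE1 scarcely overcomes. Add a series at pH 6.8 with 0.1 mM MgCl2, allowing for EDTA carryover. The human enzyme saturates there near 20 nM and still works slowly. Mouse proteins may differ, so titrate each, sample over 40 minutes, and go longer once rates plateau. Rank them by adduct-band loss above enzyme-free controls. Finally, use 3′-labelled DNA to confirm a slower, peptide-bearing fragment. Call no mutant inactive until both buffers fail over long incubations.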